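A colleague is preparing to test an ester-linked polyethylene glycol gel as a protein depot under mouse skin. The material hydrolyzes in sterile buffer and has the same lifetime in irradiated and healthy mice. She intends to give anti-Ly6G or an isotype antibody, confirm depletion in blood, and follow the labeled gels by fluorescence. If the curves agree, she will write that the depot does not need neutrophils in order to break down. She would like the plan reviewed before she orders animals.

The plan is sound, and the proposed conclusion is justified for this material.

There is a similar experiment in which that conclusion would fail. Subcutaneous hyaluronic acid cryogels need the phagocyte oxidase for normal breakdown, and antibody treatment leaves some neutrophils in those implants even when blood is almost clear. Matching curves then leave the role of neutrophils open, because the cells were never fully removed from a process that depends on phagocytes.

Her gel hydrolyzes without any cells, and it disappears just as quickly in irradiated hosts as in healthy ones. Together, these properties show that its breakdown needs no phagocyte. A few neutrophils surviving at the depot would not alter that reading, so she has no need for oxidase-deficient animals or implant cell counts.

She can proceed as follows.

1. Randomize mice matched for sex, age and strain to the two antibodies, and spread both treatments across cages.
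2. Start dosing before implantation and continue it over the period of gel loss.
3. Check blood to confirm that treatment worked. Use a stain that does not rely on surface Ly6G, which the injected antibody hides.
4. Implant equal volumes from one batch at the same site. Keep the time between hydration and implantation constant, since hydrolysis starts once the gel is wet.
5. Image both groups on the same schedule, subtract background, and express each signal as a fraction of that gel's early baseline.
6. Estimate a half-life for each mouse and report the group difference with its confidence interval, judged against a margin chosen beforehand.

The write-up should cite the buffer and irradiation behavior alongside the antibody comparison, since those properties carry the claim about mechanism. She should order the animals and, if the curves agree, state that neutrophils are dispensable for degradation of this depot.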